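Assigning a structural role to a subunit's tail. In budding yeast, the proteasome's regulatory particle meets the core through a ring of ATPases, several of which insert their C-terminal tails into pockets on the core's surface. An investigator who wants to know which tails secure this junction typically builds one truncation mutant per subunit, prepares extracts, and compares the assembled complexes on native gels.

The exact length of each truncation determines what a negative result means. Rpt2, Rpt3 and Rpt5 end in three-residue HbYX motifs, and trimming one residue might seem to disable any of them by displacing the terminal carboxylate. It does render Rpt3 and Rpt5 mutants sensitive to Nas6, a chaperone that dissociates weakened proteasomes. Rpt2, however, becomes sensitive only on losing the whole motif, and less markedly. When one allele must answer the question, therefore, remove all three residues. Such strains are viable and contain enough 26S for analysis.

Because weakened complexes can persist, expose mutant and wild-type extracts to 0, 0.1 and 1 µM Nas6 in 1 mM ATP and 5 mM magnesium chloride. Immunoblot for both particles, looking for depletion of doubly capped proteasomes together with release of regulatory particle. Faint responses justify doses up to 10 µM.

The Rpt2 distinction rests on qualitative gels and growth assays, and can be checked by testing both alleles together. It should not be assumed for other tails or organisms.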